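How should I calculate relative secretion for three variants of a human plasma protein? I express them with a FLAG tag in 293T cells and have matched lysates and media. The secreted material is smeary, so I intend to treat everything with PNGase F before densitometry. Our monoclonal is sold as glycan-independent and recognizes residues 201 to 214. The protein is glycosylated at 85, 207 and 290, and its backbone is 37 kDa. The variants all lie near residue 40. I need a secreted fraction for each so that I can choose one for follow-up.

Most people would collapse the smears with PNGase F, probe with that monoclonal and divide the medium signal by the total. You could end up dividing background by background, because site 207 lies inside your epitope.

PNGase F converts the glycosylated asparagine to aspartate. An antibody can be indifferent to the sugar yet fail on the digested protein, even when that residue is not a critical contact. Any remaining signal could also favour molecules that were never glycosylated at 207, which would bias your fractions. The evidence for this failure is limited, and the added charge is only a plausible cause, but you should plan for faint or empty lanes.

Quantify with anti-FLAG, provided that the tag is well away from the glycans.

1. Check the whole of each antibody's epitope, and its edges, against your occupied sites.
2. Prepare untreated, EndoH and PNGase F aliquots. EndoH leaves the asparagine with one sugar and may preserve monoclonal binding. It spares complex glycans, however, so your secreted material may smear or barely move.
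3. Probe duplicate blots with the monoclonal and anti-FLAG, and stain the same digests for total protein. Include an enzyme-only lane, because PNGase F runs near 35 kDa and could pass for your backbone. You may need a purified aliquot to see your protein by staining.
4. Read any blank against those controls. Stained protein with a FLAG band means that the monoclonal has lost recognition. If both blots are empty, check transfer. If the stained band has gone too, suspect sample loss.
5. Measure the digested FLAG bands within the linear range. Divide each background-subtracted signal by the fraction of the original sample loaded, giving M for medium and L for lysate. The secreted fraction is M / (M + L). Rank the variants across independent transfections.

If you also want to know why the monoclonal fails, should it do so, compare its binding to synthetic peptides with asparagine or aspartate at 207.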